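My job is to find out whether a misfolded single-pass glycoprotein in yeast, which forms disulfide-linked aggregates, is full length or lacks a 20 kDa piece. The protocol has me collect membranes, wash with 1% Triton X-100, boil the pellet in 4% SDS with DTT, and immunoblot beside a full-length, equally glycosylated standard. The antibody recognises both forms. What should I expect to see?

I notice that I'll be pulling lipid away from an aggregate anchored in it. That can build bigger, more stubborn particles, probably as the freed anchors cling together. This protein is a good candidate, and after Triton it might well resist urea/thiourea/CHAPS/DTT and be spun out of a focusing sample.

To mislead me, though, the enlarged particles would have to survive my solvent. Mine is hot SDS with reductant, which dissolves them too. Nor does clumping alter the length of a chain, and length is all I'm asking about.

So I expect reduced monomer, level with the standard if the protein is intact, roughly 20 kDa lower if it is shortened, or at both positions if there is a mixture. I'll keep the wash and run the protocol as it stands.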